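Does one band or peak mean one substance? Guanine-rich DNA can fold as a single strand or assemble from several, and certain single-strand folds run among the assemblies on a native gel. Anyone judging by position alone will count too many strands.

Mass spectra of dissolved organic matter can mislead similarly. Ions of different composition but almost equal mass merge into a smooth peak, which receives one formula. Both methods lump together whatever coincides in the property measured.

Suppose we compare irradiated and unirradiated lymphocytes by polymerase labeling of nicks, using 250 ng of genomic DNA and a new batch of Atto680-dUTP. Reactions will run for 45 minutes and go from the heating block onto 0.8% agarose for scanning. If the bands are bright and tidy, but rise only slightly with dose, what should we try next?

A tidy band is also defined by a single property, and may pool several contributors. Labeled DNA is our assumed occupant, like the assembly or the assigned formula. A second, constant contributor would flatten the dose response and make the cells seem resistant.

Some Atto680-dUTP batches supply exactly that: fluorescent impurities that comigrate with genomic DNA. CF680R-dUTP does so consistently. Test for them before raising the dose.

1. Prepare no-DNA and no-polymerase controls with the full amount of dye.
2. Run them with and without P30 gel-filtration spin cleanup. Signal at the genomic position without DNA reveals impurities.
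3. Repeat the samples, passing each through a P30 column before loading.
4. Purify again unless the cleaned controls are nearly blank.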